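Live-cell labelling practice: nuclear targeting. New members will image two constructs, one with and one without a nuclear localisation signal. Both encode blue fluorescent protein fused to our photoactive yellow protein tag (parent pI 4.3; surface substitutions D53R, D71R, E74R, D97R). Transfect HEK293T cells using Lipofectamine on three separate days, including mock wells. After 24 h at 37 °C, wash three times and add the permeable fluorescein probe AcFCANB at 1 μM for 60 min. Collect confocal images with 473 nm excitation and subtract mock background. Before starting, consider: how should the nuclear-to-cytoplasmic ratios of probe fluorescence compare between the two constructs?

Imagine we got misleading ratios despite clean mock wells. Mock cells contain no tag, so they could not reveal the tag itself steering the protein. Four acid-to-arginine changes add about eight charge units, which might encourage aggregation or nucleolar binding. However, we start from an acidic protein and end up near neutral, and the substitutions do not form the dense basic run of a typical localisation signal. To erase our comparison, this weak stickiness would have to rival active import, which is unlikely.

Mock wells also cannot tell us whether the untargeted fusion enters the nucleus. At roughly 41 kDa, it can diffuse through nuclear pores over 24 hours, so we should expect nuclear signal, but diffusion alone will not concentrate it there. The deacetylated probe is small enough to reach both compartments, so incomplete labelling should mainly affect brightness and cancel from the ratio.

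We should therefore find a clearly higher nuclear-to-cytoplasmic ratio with the localisation signal, probably severalfold, and a ratio near one without it. In both cases, the green pattern should match the blue fluorescent protein in the same cell.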